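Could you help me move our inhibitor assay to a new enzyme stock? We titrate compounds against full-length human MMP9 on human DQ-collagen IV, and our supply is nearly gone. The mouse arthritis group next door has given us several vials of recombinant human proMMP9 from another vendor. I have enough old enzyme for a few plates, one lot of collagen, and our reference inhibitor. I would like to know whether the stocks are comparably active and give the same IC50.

Keep your collagen IV assay. Transfers become doubtful when mouse MMP9 is put on human collagen IV, because active mouse enzyme can reportedly read at blank level. Both of your stocks are human, so that concern does not apply and a direct comparison is appropriate.

1. Activate both stocks in parallel with APMA overnight at 37°C. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

2. Prepare replicate wells of each at 1 nM, with a short dilution series around that concentration. Put both stocks on the same plate and include no-enzyme blanks.

3. Add collagen to 25 µg/ml and read for three hours at 37°C, with excitation at 495 nm and emission at 515 nm. Both sets of traces should rise above the blanks.

4. Fit the initial slopes and identify the range where doubling the enzyme doubles the blank-corrected rate. Within it, calculate (sample slope − blank slope) / enzyme concentration. The ratio of the two values gives the relative activity of your stocks.

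5. Choose a concentration of each that lies in this range and gives a signal well above background. Titrate the reference inhibitor against both, keeping the solvent concentration and preincubation time constant.

6. Convert the rates to percent inhibition with 100 × [1 − (inhibited − blank) / (uninhibited − blank)], using each stock's own uninhibited wells. Fit the curves and compare the IC50 values against your normal variation between runs.

If the new stock is weak or flat while the old one digests the collagen, take that at face value as low activity in the new preparation. Check its activation, stated concentration, and storage history. If it gives a good signal and the IC50 values agree, record its lot number and working concentration and carry on with your compounds.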